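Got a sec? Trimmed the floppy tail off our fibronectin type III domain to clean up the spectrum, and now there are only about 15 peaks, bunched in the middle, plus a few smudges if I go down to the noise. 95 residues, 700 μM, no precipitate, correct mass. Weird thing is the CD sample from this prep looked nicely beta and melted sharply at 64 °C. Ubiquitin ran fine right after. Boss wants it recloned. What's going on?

My bet is that it's folded but forming soluble oligomers at 700 μM. CD is usually run at 10 to 20 μM, where it could be monomeric. Large assemblies can stay perfectly clear while only their flexible residues give peaks, hence your 15 in the middle. An unfolded chain would give many more. Trimming may have removed protective charges or exposed a sticky edge strand.

Before recloning, dilute an aliquot to about 20 μM in the same buffer, run an overnight HSQC and inspect low contours. If peaks are still missing, add the mild detergent CHAPS to that dilute sample in steps up to about 10 mM, holding pH and temperature constant. It may loosen the aggregates. If dispersed peaks appear, it's reversible association. Choose the mildest condition that approaches 94 backbone peaks minus your prolines. Also run gel filtration on the NMR sample, ideally with light scattering, to catch aggregates that survive dilution.

If it's reversible, try working at 100 to 200 μM and 35 to 40 °C, which your melting point allows. Recalculate the pI without the tail and keep the pH at least a unit away, then compare 50 and 300 mM salt or try 50 mM each of arginine and glutamate. If aggregates persist, isolate fresh monomer and concentrate it gently, adding reductant if there's a free cysteine. CHAPS might impede binding, so recheck any negative binding result without it, observing the labeled partner.

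If it's monomeric and still looks bad, check CD in the exact NMR buffer, in case that destabilizes it. Should none of this help, your boss is right. Restore four to six native residues, since these domains can be sensitive to cuts near the terminal strands.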